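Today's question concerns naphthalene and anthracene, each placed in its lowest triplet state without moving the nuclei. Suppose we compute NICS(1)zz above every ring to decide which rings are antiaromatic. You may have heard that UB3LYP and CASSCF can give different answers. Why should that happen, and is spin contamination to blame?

UB3LYP comes out roughly 10–30 ppm more positive than full π-space CASSCF even when ⟨S²⟩ is near 2, so clean spin is no protection. Perhaps UB3LYP exaggerates antiaromaticity, or perhaps CASSCF, lacking dynamic correlation, understates it. The gap cannot tell us which. Naphthalene and anthracene's middle ring remain antiaromatic, but anthracene's end rings change label. So run UHF alongside UB3LYP, with matching geometry and basis. When the signs conflict or either value is near zero, report both, call the label method-dependent, and add CASSCF as a third opinion if you can afford it.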